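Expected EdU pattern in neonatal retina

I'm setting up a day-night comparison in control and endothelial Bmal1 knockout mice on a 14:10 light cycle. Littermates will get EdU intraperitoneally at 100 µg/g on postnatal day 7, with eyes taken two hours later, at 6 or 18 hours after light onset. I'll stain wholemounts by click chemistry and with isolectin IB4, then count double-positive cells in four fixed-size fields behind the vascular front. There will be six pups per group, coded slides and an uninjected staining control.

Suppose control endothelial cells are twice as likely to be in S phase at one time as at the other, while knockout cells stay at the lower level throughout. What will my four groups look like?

A two-hour EdU pulse marks cells that are in S phase during the labelling window, so the counts should follow the assumed biology unless a step distorts them. EdU can damage DNA and stall the cell cycle, but those consequences mainly develop over longer periods, often in the next cycle. They have little opportunity to change the number of labelled cells within two hours. The pulse is also short compared with the twelve hours between samples, so it should blur the rhythm only slightly.

Isolectin IB4 binds microglia and macrophages as well as endothelium, and labelled nuclei of pericytes or astrocytes can overlie vessels. Miscounting these would add background and compress the ratio. A background equal to the lower endothelial count would turn twofold into 1.5-fold, but erasing the difference would take far more. Scoring nuclei within the vessel in optical sections should keep this small, and ERG staining would settle doubtful cells.

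Handling also differs between times, because the injection for the 18-hour sample falls at hour 16, two hours into darkness. Light or disturbance could shift the clock, but it would have to change S-phase occupancy substantially within two hours to alter the result. That is unlikely, since most labelled cells were already replicating or committed to it. Dim red light is sufficient precaution.

The expected result is therefore one high group and three similarly low ones. Controls at their peak time should show roughly twice as many double-positive cells per field as controls at the other time, while knockouts should sit near that lower value at both, giving a genotype-by-time interaction. The supposition does not specify whether the peak is at hour 6 or hour 18. If the knockout plexus is sparser, both knockout counts will fall somewhat below the control trough while remaining flat, and expressing counts per endothelial nucleus will remove that offset.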